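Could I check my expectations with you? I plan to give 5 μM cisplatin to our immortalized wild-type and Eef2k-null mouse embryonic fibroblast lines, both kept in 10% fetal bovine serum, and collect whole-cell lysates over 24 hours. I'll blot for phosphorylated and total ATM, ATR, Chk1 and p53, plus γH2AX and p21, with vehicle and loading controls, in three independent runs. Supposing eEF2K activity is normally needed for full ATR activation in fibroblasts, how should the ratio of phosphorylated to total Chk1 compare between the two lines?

Let me follow the pathway through. Cisplatin forms DNA crosslinks that stall replication forks, exposing single-stranded DNA that becomes coated with RPA and recruits ATR. ATR then phosphorylates Chk1 on Ser317 and Ser345, so your ratio is a fairly direct readout of its activity. Both lines should be cycling in 10% serum, and 5 μM should give a response that builds over several hours as adducts form and forks run into them. If ATR needs eEF2K for full activation, the null cells should phosphorylate a smaller share of their Chk1.

I do wonder whether a permanent knockout could have adapted to life without the kinase. To erase the difference, though, it would have to replace the very contribution to ATR activation that we are supposing is needed. Cells lacking eEF2K generally grow well in rich medium, so there is little obvious pressure to repair a partial defect in their response to a drug they have never met. Adding eEF2K back would be the way to tie a difference to the kinase later, but I see no reason here to change the prediction.

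As for the shape of the response, vehicle samples should show little phospho-Chk1 in either line. After cisplatin, the null cells should still respond, since needing eEF2K for full activation leaves room for partial activation without it. Dividing by total Chk1 accounts for any difference in how much of the protein the lines contain. The gap will probably be clearest once the wild-type response is well established, roughly 6 to 24 hours in, although I can't predict its size.

So I expect the ratio of phosphorylated to total Chk1 to rise in both lines after cisplatin, but to be lower in the Eef2k-null cells than in the wild type.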